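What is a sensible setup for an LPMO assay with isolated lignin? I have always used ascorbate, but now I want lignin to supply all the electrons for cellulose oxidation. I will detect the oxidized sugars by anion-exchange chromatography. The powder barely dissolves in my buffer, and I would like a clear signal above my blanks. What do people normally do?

Your peaks reflect what happened to the mixture before the enzyme arrived, as well as which lignin you chose. Lignin and cellulose left warm in buffer for a day can give less oxidized sugar than a fresh mixture, even if you keep every drop. So put dry lignin, cellulose, buffer and LPMO together in one go.

Poor solubility makes steeping tempting, particularly as dissolved phenolics are the likely electron carriers. However, the particles seem slow to supply more. The separated liquid drives only modest oxidation, and the washed residue drives hardly any. Leave the suspension whole.

Per milliliter, try 10 mg lignin, 20 mg phosphoric acid swollen cellulose and 0.5 mg enzyme, shaken for 24 hours at pH 5 and 50 °C, or your enzyme's preferred conditions. Keep setup time short and uniform. Run blanks lacking enzyme or donor, with 1 mM ascorbate as a stronger positive control.

This default rests on sparse evidence, and experience elsewhere is mixed. Before adopting any advance mixing, compare it with fresh replicates, timing both from enzyme addition. After blank subtraction, premixed divided by fresh should be roughly one or more.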